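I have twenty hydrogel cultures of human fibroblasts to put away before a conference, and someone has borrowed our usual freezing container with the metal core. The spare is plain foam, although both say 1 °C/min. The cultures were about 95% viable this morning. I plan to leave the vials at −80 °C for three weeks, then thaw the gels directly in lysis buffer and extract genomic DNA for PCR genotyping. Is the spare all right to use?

The spare is fine, because your gels are going straight into lysis buffer. Differences between passive containers matter when cells must recover, as excessive cooling speed can impair later growth and secretion despite good early viability. That use would call for a measured cooling curve and several days of follow-up. Genomic DNA for PCR does not depend on cell survival or a particular cooling rate. Remove the culture medium, freeze the labelled vials and keep them at −80 °C. When you return, extract and check DNA yield as you normally would.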